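**Handout: Choosing a sampling window**

A response can rise and disappear while an experiment is still running. A late sample then describes the aftermath.

For example, blocking the trafficking protein dynamin in a fly larva's gut impairs fat export, and droplets pile up within hours. A day later they are scarce, possibly because uptake also fails. Someone dissecting only then could deny that fat was ever retained. Any triggered process can outrun its observer in this way.

**Exercise**

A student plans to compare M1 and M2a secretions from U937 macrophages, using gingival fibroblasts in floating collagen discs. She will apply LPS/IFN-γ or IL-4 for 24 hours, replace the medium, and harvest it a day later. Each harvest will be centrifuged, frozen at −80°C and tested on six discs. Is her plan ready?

**Solution**

Her harvest excludes everything released in the first day after the trigger. Polarisation corresponds to the dynamin block, early cytokines to the droplets, and second-day medium to the late dissection. In THP-1 macrophages, the M1 burst of TNF-α, IL-1β and IL-18 leaves with the polarising medium. If U937 cells share that timing, she could miss a real difference in compaction.

Unlike the fly researcher, she cannot simply harvest sooner, because LPS/IFN-γ would reach the discs too. She should add these steps:

- Measure cytokines in the 0–24 and 24–48 hour media from at least three batches.
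- If subset differences fade, reproduce the early concentrations with recombinant factors in agent-free medium.
- Incubate the agents without cells for 24 hours to mimic their decay.
- Confirm, at matched serum, that cocktail plus aged agents acts like early medium, and then compare the cocktails alone.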